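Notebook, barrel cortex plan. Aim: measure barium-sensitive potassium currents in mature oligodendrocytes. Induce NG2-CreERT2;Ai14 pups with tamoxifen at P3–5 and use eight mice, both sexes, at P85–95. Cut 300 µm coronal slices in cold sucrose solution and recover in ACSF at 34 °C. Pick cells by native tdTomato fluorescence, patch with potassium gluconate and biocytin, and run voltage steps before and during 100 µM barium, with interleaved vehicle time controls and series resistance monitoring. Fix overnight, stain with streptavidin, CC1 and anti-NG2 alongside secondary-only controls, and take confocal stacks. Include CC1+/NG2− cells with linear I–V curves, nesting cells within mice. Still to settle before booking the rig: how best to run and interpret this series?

Which cells will be red after three months? Neonatal NG2-CreERT2 induction should label oligodendrocytes, persisting precursors and some pericytes, so fluorescence alone cannot establish maturity. Requiring CC1 positivity and NG2 negativity deals with that. Biocytin may spread through gap junctions, but the patched soma should usually be the brightest, and precursors are poorly coupled, so I doubt this will cause much misclassification.

Next I consider the clamp. Whole-cell voltage steps work well when membrane resistance greatly exceeds series resistance, as in many small neurons. Mature oligodendrocytes are leaky and often coupled, so much of the command voltage can drop across the pipette. As a rough illustration, with 15 MΩ of series resistance and 50 MΩ of input resistance, the membrane receives about 77% of each step. If barium raises input resistance to 150 MΩ, it receives about 91%. Subtracting those traces compares different membrane voltages and underestimates the blocked conductance. Series resistance could remain perfectly stable throughout, so monitoring alone would not remove the error, and vehicle controls would not reproduce it.

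The pharmacology seems reasonable. Barium at 100 µM mainly blocks inward rectifiers, and the aim does not require naming a subtype. Interleaved vehicle recordings cover rundown. Requiring a linear baseline I–V curve could exclude some rectifying cells, but it fits the expected mature phenotype and defines the population being described. Distal myelin will remain poorly clamped, and coupled neighbours may contribute, so the measurement represents conductance seen from the soma.

I would run the series with one precaution: correct for series resistance in each condition, compensating where stable and correcting the remainder offline, so that currents are subtracted at matched membrane voltages. I am fairly confident in the cell identification and in detecting a barium-sensitive current, but less sure of its absolute size.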